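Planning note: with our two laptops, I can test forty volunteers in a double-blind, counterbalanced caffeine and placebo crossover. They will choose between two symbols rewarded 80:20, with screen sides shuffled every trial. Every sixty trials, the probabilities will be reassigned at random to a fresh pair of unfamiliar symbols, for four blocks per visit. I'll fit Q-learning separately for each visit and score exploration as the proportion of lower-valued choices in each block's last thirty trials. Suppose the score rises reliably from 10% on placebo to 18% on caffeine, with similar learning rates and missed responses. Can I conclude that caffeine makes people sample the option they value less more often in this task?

Your score depends on inferred values, so the main way it could mislead you is by labelling a choice as lower-valued when the volunteer actually preferred it. That would be a serious concern with reversals, because someone clinging to a formerly good symbol could look exploratory to a model that had already updated. Your blocks use fresh, unfamiliar symbols, so there is no old preference to carry over.

Slower learning on caffeine could also leave people unsure which symbol is better. But you score only after thirty trials with a wide 80:20 separation, when the ranking should usually be clear, and the fitted learning rates are similar. Runs of bad luck will occasionally bring the values close enough for the model to misorder them, but the reward schedule is the same on both visits, and there is little reason for such errors to produce a consistent eight-point difference. Fitting each visit separately also avoids forcing placebo parameters onto caffeine behaviour.

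Selective loss of trials is an unlikely explanation because missed responses are similar, while counterbalancing and blinding address practice and expectation. Shuffling sides prevents a favoured hand from becoming a favoured symbol. More hasty or side-driven presses could still raise the score, but those would be real selections of the lower-valued option. They bear on why the choices occur, and your proposed statement concerns only how often. The same goes for the distinction between deliberate information seeking and noisier choice, which this score does not separate.

So yes, given a reliable within-person increase, you can conclude that caffeine makes people sample the option they value less more often in this task, with value estimated by your model. There is little risk in that wording, and you can run the study as planned.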